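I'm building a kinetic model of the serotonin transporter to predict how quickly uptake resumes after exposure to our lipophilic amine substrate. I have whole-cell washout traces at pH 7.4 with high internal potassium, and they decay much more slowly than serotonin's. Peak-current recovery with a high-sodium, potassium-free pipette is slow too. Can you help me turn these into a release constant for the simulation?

Remeasure the decay while switching directly into 100 µM cocaine, with every external solution at pH 5.5. Your amine can load the cell as a neutral base, then escape and rebind, which your model would mistake for prolonged occupancy. Acid reduces loading, but the blocker is needed to stop rebinding.

Use your potassium pipette solution at pH 7.2 and hold at −60 mV. Confirm that serotonin's Km remains close to 1 µM, and redetermine your compound's. Apply each at five to ten times Km for 5 seconds, exchange within 100 ms, and fit one exponential.

The gap may close entirely. If both give roughly 3 s⁻¹, the potassium-dependent return rate, treat that as a lower bound and simulate a range of faster release constants. If slowness remains, model both slow release and a slow conformational step. Do not substitute peak recovery, which describes exchange mode.

Findings differ between laboratories, so test this yourself at tenfold higher concentration. Additional slowing suggests that permeation still affects your parameter.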